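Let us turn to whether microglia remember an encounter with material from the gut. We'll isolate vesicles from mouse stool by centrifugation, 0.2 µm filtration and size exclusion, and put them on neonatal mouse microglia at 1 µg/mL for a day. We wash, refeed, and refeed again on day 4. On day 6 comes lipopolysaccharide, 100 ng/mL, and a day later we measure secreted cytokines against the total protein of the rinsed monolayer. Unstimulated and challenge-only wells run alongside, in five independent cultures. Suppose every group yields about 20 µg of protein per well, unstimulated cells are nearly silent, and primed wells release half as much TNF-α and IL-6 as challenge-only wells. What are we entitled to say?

A microglial cell meeting stool vesicles encounters bacterial lipopolysaccharide and lipoproteins. Within minutes its Toll-like receptors signal, within hours it secretes cytokines, and over the day it builds up feedback inhibitors. Washing removes most free material and secreted cytokine. The cell then has five days, with another medium change, before the challenge.

One concern is that it dies or detaches during activation, washing or the wait, leaving fewer cells to respond. Explaining the result this way would require losing about half the responding cells. Rinsed monolayers with about 20 µg of protein in every group argue strongly against that, since the survivors would have to roughly double in mass to conceal the loss. Ageing medium and handling are shared with the challenge-only cells, which respond well.

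A second concern is that the cell never fully returns to rest, because it retains some ingested material. Two medium changes should leave little extracellular stimulus, and any continuing TNF-α or IL-6 secretion would add to the final reading, so it could not directly produce the decrease. Retained material could still help sustain feedback inhibition. That bears on how the altered state is maintained, but the cell is nevertheless responding differently five days after the exposure ended.

The supported conclusion is that a day of exposure to this stool vesicle preparation leaves cultured neonatal microglia with about half the TNF-α and IL-6 response to a later lipopolysaccharide challenge, without evident cell loss. This is tolerance-like innate immune memory in the usual operational sense. The experiment does not identify the active component of the preparation, establish an epigenetic mechanism, or show that the same encounter occurs in a living brain.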